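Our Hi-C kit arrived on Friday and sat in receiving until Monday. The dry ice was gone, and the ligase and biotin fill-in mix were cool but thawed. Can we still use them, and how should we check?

They may well work, since they were still cool, but test them before using valuable samples. Ask the supplier for a replacement today, with photos and the lot number. Store everything as labeled, avoiding further thaws, and use fresh ligase buffer if possible because its ATP and DTT degrade.

Run a pilot on spare material, saving aliquots before and after ligation. Reverse the crosslinks and run a gel, where the digested smear should shift clearly upward. That tests the ligase, but unfilled ends also ligate, so continue through biotin pulldown and sequence one or two million pairs. Normal yield, the expected fill-in junctions and long-range cis contacts within the kit's specification mean you can proceed.

No shift suggests replacing the ligase, while a good shift with poor pulldown yield implicates the fill-in mix.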